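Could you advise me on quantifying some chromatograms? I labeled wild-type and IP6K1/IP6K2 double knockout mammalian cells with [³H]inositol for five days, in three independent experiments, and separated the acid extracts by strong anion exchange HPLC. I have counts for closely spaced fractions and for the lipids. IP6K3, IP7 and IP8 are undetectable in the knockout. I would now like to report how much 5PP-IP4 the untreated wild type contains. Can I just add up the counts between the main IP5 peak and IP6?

Split that region using standards. Its earlier minor peak, I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5, rises without IP6Ks, so summing hides the loss of 5PP-IP4. Expect the later peak to fall strongly but leave a co-eluting remnant, which you should report as unidentified.

Normalize that later peak to lipid counts and calculate R, knockout divided by wild type, within each experiment. Multiply the wild-type peak by 1 − R to estimate 5PP-IP4. This runs low if the contaminant rises in the knockout. The pattern rests on one cell line and separation method, so trust your own R.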